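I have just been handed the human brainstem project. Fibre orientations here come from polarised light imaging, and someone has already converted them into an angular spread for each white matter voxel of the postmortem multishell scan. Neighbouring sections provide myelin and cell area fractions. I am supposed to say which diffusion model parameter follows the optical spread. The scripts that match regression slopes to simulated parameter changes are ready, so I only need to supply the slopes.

Measuring spread optically does not stop dispersed tissue from having less myelin. If I regress on spread alone, density can leak in, nudge the spherical mean and make extra-axonal replacement of axons win convincingly. Anisotropy falls either way, so that nudge decides everything.

I will therefore fit each shell's mean and anisotropy on an intercept plus centred spread, myelin fraction and cell fraction together, and pass on the adjusted slopes. Evidence for this setup is thin, so I will also compare the unadjusted winner and check whether adjustment flattens the mean slopes.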